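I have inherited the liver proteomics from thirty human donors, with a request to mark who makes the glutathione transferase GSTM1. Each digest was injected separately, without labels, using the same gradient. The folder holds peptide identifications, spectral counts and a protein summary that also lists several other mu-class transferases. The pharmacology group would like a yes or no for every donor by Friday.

My first instinct is to accept two unique peptides, but with such similar relatives, donors lacking the gene could pass. Demanding zero peptides for absence might leave me with no negatives at all.

I need breadth and strength together. I'll keep peptides matching only GSTM1, map them onto the mature protein, and take every residue they cover in any donor as my denominator. Each donor's coverage is the percentage of those residues seen. The exported figure probably includes shared peptides, so I'll ignore it.

Then I'll average counts over one fixed set of non-overlapping exclusive peptides spanning that region, plot this against coverage, and cut in the gap between groups. Nearly complete, consistently strong signal means present. Patchy traces mean probably absent, even with several peptides. Anything else stays unresolved, and a continuum means I report abundance.

An abundant relative expected in everyone should hold steady, or I'll suspect the runs. Since the error rates are unknown, I'll request genotypes from both groups. A confirmed deletion would also show me our background.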